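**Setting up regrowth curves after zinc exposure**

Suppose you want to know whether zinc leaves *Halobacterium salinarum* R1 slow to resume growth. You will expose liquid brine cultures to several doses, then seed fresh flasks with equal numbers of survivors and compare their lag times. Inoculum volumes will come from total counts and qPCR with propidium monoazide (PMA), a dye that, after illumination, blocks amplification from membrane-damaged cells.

Overcounting survivors leaves flasks underseeded, which mimics a longer lag. Routine PMA treatment in brine lets some heat-killed R1 register as living. This procedure corrects that and also detects the strain's killing by zinc.

1. Resuspend pellets gently in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Salt impairs PMA, but the cells tolerate no less.
2. Give 5 mM EDTA for 10 minutes, because reduced salt alone is inadequate. Compare live/dead staining before and after these two steps, in case handling injures stressed cells.
3. Add 50 µM PMA to half, keeping the remainder as a reference. After 10 dark minutes, illuminate both for 40 minutes, 0.5 cm from 470 nm LEDs, shaking gently on ice.
4. Lyse in water and amplify a 579 bp 16S target. Strong suppression requires the long target and EDTA together.
5. Verify that PMA barely delays live controls and delays killed ones (70°C, 10 minutes) by at least ten cycles. Then calibrate with live/killed mixtures to obtain membrane-intact fractions.
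6. Seed each flask with volume = desired survivors ÷ (total cells per ml × intact fraction).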